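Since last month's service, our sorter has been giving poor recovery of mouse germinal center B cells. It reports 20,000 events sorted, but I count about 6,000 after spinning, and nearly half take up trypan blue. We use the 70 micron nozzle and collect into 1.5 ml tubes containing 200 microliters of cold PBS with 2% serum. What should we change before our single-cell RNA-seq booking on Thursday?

My best bet is that the drop delay or side stream aim has been off since the service, so cells miss the buffer or hit the wall. Pressure and spinning probably add to the losses.

1. Have the facility redo the drop delay, aim the stream into the liquid in your actual tubes, and check whether the pressure or sheath fluid changed. Sort 100 beads onto a slide and count them. A shortfall points to drop delay.
2. Move to the 100 micron nozzle at about 20 psi, recalibrating afterward, because germinal center cells are fragile. Keep the flow rate low and gate with a viability dye.
3. Collect into serum-coated, low-binding tubes containing 500 microliters of cold medium with 20% serum.
4. Spin once at 300 to 400 g for 5 to 8 minutes in a cold swinging bucket, leaving about 40 microliters behind.

Do a trial before Thursday, counting before and after spinning. Low numbers beforehand implicate delay or aim, while losses afterward implicate the spin. If an unsorted aliquot also has dying germinal center cells, shorten the prep and keep it cold.

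Aim for over 85% viability and load within 30 minutes, in EDTA-free buffer. If the trial fails, borrow another sorter or use magnetic negative enrichment.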